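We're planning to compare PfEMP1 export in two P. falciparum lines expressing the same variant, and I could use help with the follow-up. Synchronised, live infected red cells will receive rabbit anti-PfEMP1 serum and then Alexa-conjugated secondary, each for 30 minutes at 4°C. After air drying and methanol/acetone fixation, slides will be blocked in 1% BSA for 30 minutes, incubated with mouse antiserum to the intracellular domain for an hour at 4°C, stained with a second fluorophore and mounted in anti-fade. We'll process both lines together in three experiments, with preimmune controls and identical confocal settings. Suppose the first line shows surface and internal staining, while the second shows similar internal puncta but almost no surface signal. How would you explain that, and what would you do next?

The second line most likely makes PfEMP1 but is defective in displaying it on the red cell surface. If the puncta lie in the host cytoplasm, they are probably Maurer's clefts, which would put the block late in export, at transfer from the clefts or insertion into the red cell membrane.

Methanol/acetone can extract lipids and alter epitopes, but it is a poor explanation for this difference. Both surface antibodies were bound to live cells before any solvent was applied, and the first line retains its signal through identical processing. The second line's internal staining also shows that its protein remains detectable after fixation. Since the lines express the same variant, antibody recognition should be comparable.

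I would first quantify the defect by flow cytometry of live, stage-matched trophozoites, using a DNA stain to identify infected cells. Then I would treat intact cells with trypsin, alongside untreated and trypsin-plus-inhibitor controls, and blot with the intracellular-domain antiserum. Surface PfEMP1 should yield a shortened, protected fragment in the first line, while the second should show mostly full-length protein with little or no such fragment.

To locate the block, co-stain for a cleft marker such as SBP1 or REX1, and examine KAHRP for knob formation. Overlap with the cleft marker would support arrest at or after the clefts, whereas staining confined to the parasite or its vacuole would point to an earlier step.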